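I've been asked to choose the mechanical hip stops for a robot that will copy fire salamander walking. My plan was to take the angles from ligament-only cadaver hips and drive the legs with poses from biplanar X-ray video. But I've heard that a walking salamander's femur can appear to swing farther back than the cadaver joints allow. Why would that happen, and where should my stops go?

Nobody has established why. The reading itself is clear: in one fire salamander at least, walking extension comes out roughly 20° past the pooled limit of other individuals' hips. It survives plotting all three rotations together, so I can't put it down to Euler angles alone.

It might be real, through individual anatomy or gentle handling of the cadavers. It might equally be an offset from transferring the pelvic frame or fitting bones to video, even with identical axis definitions. Stops copied from cadavers could therefore block my target gait, while adding 20° could build an error into metal.

Alignment comes first. I'll ask a colleague to redo the pelvic registration and X-ray fit independently, from our scans, for the most extended walking pose and its nearest cadaver pose. An excess that vanishes, or is within our repeat error, counts against neither dataset. If it holds, comparing the robot's gait with full strides from living salamanders is worth trying.

I'll keep the gait as a candidate and postpone machining the extension stop until the realignment is back.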